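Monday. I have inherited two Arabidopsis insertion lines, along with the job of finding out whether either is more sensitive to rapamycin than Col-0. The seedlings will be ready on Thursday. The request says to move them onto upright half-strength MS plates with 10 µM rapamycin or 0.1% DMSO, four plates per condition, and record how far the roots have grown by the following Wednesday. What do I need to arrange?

I need weekend access, because I should dot every root tip at transfer and each day afterwards. Rapamycin may only hold these roots back until Friday or Saturday, possibly because it comes out of solution. Wednesday's total would then mostly reflect uninhibited growth, and I could overlook a hypersensitive line. The evidence is slim, so my dots must settle whether it happens here. For every genotype, I'll divide mean daily gain on drug by its own DMSO gain over the same 24 hours. Then I'll compare genotypes over the same days, before those ratios head back to 1.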